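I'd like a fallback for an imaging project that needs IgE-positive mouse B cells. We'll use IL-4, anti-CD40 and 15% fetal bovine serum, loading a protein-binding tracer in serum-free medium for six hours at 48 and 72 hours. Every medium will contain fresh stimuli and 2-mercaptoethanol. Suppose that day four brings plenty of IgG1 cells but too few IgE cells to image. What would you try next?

Most people would worry that the medium changes wash away the IL-4, but you replenish it every time.

I would look instead at the hours when a short list of additives stands in for an undefined supplement. Such lists cover the needs we know about, and an unlisted need then shows up as feeble performance. Nematode larvae, for instance, can arrest on a modestly reduced ration of heat-killed bacteria while tolerating much less live food, probably because heat removes a nutrient that nobody was tracking.

Your loading medium is similarly adequate on paper. It will cost you IgE cells, and you might abandon a harmless tracer as a result.

The particular fact you need is that fetal bovine serum provides glucocorticoids, which act directly on mouse B cells to encourage IgE switching. Two six-hour spells without them are enough to reduce it, even though IgG1 looks normal. Add 100 ng/mL corticosterone, about 290 nM, during both loadings, then wash the cells back into serum medium. This brings no protein to capture your tracer, as an albumin-containing supplement would. On the first run, split one mouse's cells among continuous serum, plain loading medium and a few steroid doses, and adopt the dose that recovers the continuous-serum yield.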